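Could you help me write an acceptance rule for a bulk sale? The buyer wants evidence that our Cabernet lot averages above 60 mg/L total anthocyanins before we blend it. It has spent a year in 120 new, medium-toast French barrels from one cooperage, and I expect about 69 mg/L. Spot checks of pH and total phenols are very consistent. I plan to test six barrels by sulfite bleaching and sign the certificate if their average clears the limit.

Settle the assay with your buyer first, because it could change the sampling effort severalfold. Sulfite bleaching obtains anthocyanins by subtraction, which leaves little remainder in well-polymerized wine. The between-barrel coefficient of variation (CV) can then be 30–50% while phenols vary by about 3%. At 37%, six barrels give a 95% interval near ±39%, which swamps your 15% margin.

Draw separate samples from about ten random barrels, and analyze each by sulfite bleaching and by HPLC or the pH-differential assay. The alternatives can run at 3–10% in other wines, but support is limited and the cause unknown. Confirm that the contract limit and your expected margin apply to whichever assay you choose.

Then calculate n = (2.8 × CV/d)², where d is your percentage margin, for 80% power at 5% significance. A CV of 37% calls for about 48 barrels, somewhat conservatively for a finite lot, whereas 10% calls for a handful. Sample that many at random, and sign only if the interval calculated from individual barrel means lies wholly above the limit.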